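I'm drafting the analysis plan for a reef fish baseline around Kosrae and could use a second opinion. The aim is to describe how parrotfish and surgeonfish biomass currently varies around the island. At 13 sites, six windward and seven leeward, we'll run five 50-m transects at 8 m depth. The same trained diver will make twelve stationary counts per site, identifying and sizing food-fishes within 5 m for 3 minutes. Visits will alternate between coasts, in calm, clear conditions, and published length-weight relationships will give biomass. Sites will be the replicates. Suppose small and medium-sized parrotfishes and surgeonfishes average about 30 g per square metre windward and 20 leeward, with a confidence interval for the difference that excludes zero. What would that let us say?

A 5 m radius can undersample large, scarce or wary fish, which would matter for total stock estimates or comparisons with unrestricted counts. Your result concerns small and medium parrotfishes and surgeonfishes, which are common and readily counted at that range. Both coasts also share the same radius, diver, depth and viewing conditions, so the boundary is unlikely to create the difference. Using sites as replicates gives the appropriate interval.

You can say that, at 8 m during the survey period, biomass of these fishes was higher on Kosrae's windward reefs by about 10 g per square metre, or roughly 50%, reporting the confidence interval alongside that estimate.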